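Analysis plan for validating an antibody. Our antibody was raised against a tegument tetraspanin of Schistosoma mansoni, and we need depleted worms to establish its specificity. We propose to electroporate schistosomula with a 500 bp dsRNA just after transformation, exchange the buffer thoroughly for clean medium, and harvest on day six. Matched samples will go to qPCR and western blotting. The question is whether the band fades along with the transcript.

A specificity test needs deep depletion, so the dsRNA must stay with the worms. A pulse followed by buffer exchange only halves a typical tegument transcript, and the remaining band could make a good antibody look nonspecific. Continuous soaking usually removes more than 75% without any pulse, perhaps because the gut takes up dsRNA soon after transformation.

Each well will hold roughly 400 unpulsed larvae and 30 µg of dsRNA in 1 ml of Basch Medium 169 with 5% serum for all six days. Since this advantage has not been seen consistently across laboratories, we will first compare it with pulsing and washing, giving each treatment its own irrelevant-dsRNA control.

Using primers outside the dsRNA sequence, we will calculate the fraction of transcript remaining as 2^(−ΔΔCt). Blots will be interpreted once that fraction is about a quarter or less. A weaker band, normalised for loading, will support specificity. An unchanged band will remain inconclusive, because a stable protein can outlast its message.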